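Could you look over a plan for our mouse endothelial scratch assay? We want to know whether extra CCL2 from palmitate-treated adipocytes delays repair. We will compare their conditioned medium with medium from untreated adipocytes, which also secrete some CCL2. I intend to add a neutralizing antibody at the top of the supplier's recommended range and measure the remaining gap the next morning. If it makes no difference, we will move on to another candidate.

Your control medium contains CCL2 too, so a generous antibody dose could push the level below normal. That might slow cells enough to conceal a benefit. Loss of rescue at a high dose is documented for Swan-71 trophoblasts in medium from *Brucella*-infected stromal cells, with CXCL8 and CCL2 blocked together. Whether your endothelium behaves that way is unknown, so check it directly.

Put your intended dose and half of it into both adipocyte media. Include wells without antibody and isotype wells at matching concentrations. Take the images before the control gap closes, and measure recovery against control medium with no antibody, because a slowed control is too easy to match.

If the full dose rescues less than the half dose, or slows the control without rescuing, titrate downward. That pattern reveals a dosing problem without telling you its cause. Replace the reagent if the isotype also slows cells. If neither dose helps and the control is steady, widen the range before abandoning CCL2. If your intended dose restores closure fully, with no boost to the control and an inert isotype, keep it.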